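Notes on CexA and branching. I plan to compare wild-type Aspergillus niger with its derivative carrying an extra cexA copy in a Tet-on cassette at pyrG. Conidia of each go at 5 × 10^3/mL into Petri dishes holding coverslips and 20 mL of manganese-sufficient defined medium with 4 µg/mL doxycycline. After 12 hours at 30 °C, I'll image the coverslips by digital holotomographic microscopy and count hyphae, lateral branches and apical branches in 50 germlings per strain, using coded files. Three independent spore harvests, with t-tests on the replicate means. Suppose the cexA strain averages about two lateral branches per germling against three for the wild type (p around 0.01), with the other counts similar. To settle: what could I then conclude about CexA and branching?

Let's follow a branch back to its spore. Our engineered conidia carry extra cexA, but also a transactivator, an altered pyrG locus and a history of transformation. Doxycycline in both dishes balances the drug, but all those differences still travel together.

Next the spores germinate and extend, adding lateral branches as they lengthen. We wouldn't expect Tet-on to cause gross defects, but we don't need one. At 12 hours, a lag of roughly an hour could turn three branches into two while barely changing germ tube numbers or rare apical branches. Cassette burden or imperfect pyrG function could plausibly do that, and it would recur in every harvest.

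Then we image whatever stays on the coverslip. Losing larger germlings could lower the count, but would require substantial strain-specific detachment, which we have little reason to expect. Our final number also leaves length behind, so smaller and more sparsely branched germlings score alike.

We could conclude that this strain has about a third fewer lateral branches under these conditions, but not yet that CexA is responsible. We need both strains with and without doxycycline, ideally an empty-cassette strain, and branches per unit length. A reduction requiring both cexA and induction would implicate overexpression, while one persisting uninduced would point to the construct, background or leakage.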